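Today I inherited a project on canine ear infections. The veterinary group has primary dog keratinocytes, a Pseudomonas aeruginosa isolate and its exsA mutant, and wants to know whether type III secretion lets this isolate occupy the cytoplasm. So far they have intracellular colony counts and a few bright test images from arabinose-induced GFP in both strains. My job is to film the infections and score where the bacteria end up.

A quick comparison could wrongly conclude that secretion hardly matters in dog cells. Arabinose induction of GFP can itself curb secretion and spread, making the isolate resemble its vacuole-bound mutant despite good brightness and counts. I'll label the isolate with a type III secretion promoter fused to GFP, accepting that bacteria with the system off stay dark, and induce only the mutant, which cannot activate that promoter. This effect is known from just one background and construct, so I'll first compare the isolate's spread under both labels.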